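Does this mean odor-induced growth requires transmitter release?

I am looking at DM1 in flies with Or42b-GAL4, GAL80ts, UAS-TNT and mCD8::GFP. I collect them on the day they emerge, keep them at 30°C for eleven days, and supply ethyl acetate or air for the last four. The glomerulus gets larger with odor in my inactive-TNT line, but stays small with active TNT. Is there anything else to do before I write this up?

What stands out is that your flies entered 30°C on their first day and stayed for eleven. Youth and heavy expression both make TNT more likely to damage axons, and injured terminals might fail to enlarge whether or not growth needs release. Your control removes toxicity and blockade together, so it cannot tell you which mattered.

Look through your stacks, with labels hidden, for beads, fragments and lost fibers. Then repeat with a smaller dose. Keep both lines at 17°C through development and roughly eight adult days. Switch to just 27.5°C for the four days of odor or air, and dissect around day 12.

Evidence for those settings is thin and comes from one neuron class, so inspect the axons again. If they look unhealthy, delay, cool or shorten the induction. Use projection neuron imaging to establish that output is still blocked.

Finally, express each volume relative to the air median for its line. If intact, demonstrably silenced axons still fail to grow, you can argue that release is required, though it could involve peptides as well as acetylcholine.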